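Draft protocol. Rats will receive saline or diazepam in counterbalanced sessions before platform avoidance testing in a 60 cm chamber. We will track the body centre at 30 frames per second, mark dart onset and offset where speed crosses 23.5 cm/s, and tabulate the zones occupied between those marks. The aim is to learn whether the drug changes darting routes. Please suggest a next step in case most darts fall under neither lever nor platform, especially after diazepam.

Comments. Onset and offset here are crossings of a fixed level, yet they are treated as the start and end of the behaviour. A fixed level captures only the crest of an event, and it captures less of a weak event than of a strong one. A change in vigour can thus masquerade as a change in kind.

A rat crossing from lever to platform may exceed the criterion only over open floor. If diazepam slows it, that stretch could shrink further. The table would miss crossings under both treatments, and could suggest aimless running under the drug even with routes unchanged.

A dart may be only the fastest section of a trip, so restore its surroundings before comparing routes:

1. Merge detections under 0.8 s apart, and measure counts, speed and duration on these bouts.
2. Add 1 s of track before and after each, and relabel it as platform, lever, both or neither, noting the order.
3. Check that speed returns to baseline within the margins under both treatments, and repeat with 0.5 s and 2 s.
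4. Flag overlaps with shocks or other darts, and compare with equally long non-dart windows matched for rat, cue period and starting zone.
5. Report the drug comparison under both labellings, drawing conclusions about routes from the extended tracks.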